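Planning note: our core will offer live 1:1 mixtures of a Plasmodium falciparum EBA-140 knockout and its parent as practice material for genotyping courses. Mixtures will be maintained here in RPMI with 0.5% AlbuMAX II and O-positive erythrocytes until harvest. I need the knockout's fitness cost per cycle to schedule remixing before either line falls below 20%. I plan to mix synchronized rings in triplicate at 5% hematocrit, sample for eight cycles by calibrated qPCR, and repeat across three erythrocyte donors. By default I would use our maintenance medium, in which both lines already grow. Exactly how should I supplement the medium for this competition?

The quantity needed is the rate at which the mixture drifts under the core's own maintenance conditions. Human serum might give a different fitness cost from AlbuMAX, since supplements can affect growth and invasion, but these mixtures will never be kept in serum. Any advantage that AlbuMAX gives one line is part of the drift to be predicted.

The lines may also differ in more than EBA-140. The knockout probably carries a selectable marker and may have acquired other changes during cloning. Those would complicate attributing a cost to the gene, but they will be equally present in the teaching material and so belong in the estimate. Adding the selection drug, by contrast, would suppress the parent and create an artificial advantage. Both lines already grow in the maintenance medium, so neither needs a rescue supplement.

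EBA-140 binds glycophorin C, and reliance on that invasion route may vary with the erythrocytes, which the three donors address. Differences in stage could distort DNA ratios because schizonts contain many genomes, but starting with synchronized rings and fitting across eight cycles limits the influence of any one sample. Calibration handles unequal qPCR efficiency.

The slope of the natural log of the knockout-to-parent ratio against cycle number then gives the schedule directly. Moving from 1:1 to either 1:4 or 4:1 takes 1.39 divided by the absolute slope, or about fourteen cycles for an illustrative slope of 0.1. Remixing should fall comfortably before the limit for the fastest-drifting donor.

Changing the supplements is what would put the forecast at risk. The competition should use the usual RPMI with 0.5% AlbuMAX II and O-positive erythrocytes, exactly as prepared for maintenance, with nothing extra.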